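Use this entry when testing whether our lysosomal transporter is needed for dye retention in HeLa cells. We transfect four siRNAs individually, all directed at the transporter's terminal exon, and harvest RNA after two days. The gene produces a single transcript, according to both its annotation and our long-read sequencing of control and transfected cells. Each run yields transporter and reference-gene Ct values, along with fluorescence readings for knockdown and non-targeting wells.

1. Note how many isoforms are present, because this determines the assays needed. Where several are expressed, an siRNA against one can raise or lower the rest, and each must be measured. This gene makes one transcript, so one validated transporter assay describes the knockdown and the standard workflow applies.

2. Subtract the reference-gene Ct from the transporter Ct to obtain ΔCt. This corrects for differences in input.

3. Subtract the non-targeting ΔCt from the same run to obtain ΔΔCt. Using that control accounts for the effects of transfection itself.

4. Report the remaining fraction as 2^(−ΔΔCt) for each siRNA, since their potency varies. Subtract this fraction from one and multiply by 100 for percentage knockdown.

5. Complete three independent transfections, because replicate qPCR wells do not capture variation between cultures.

6. Compare dye retention with the remaining transcript. Consistent loss of retention across effective siRNAs supports a role for the transporter, while a response to only one suggests an off-target effect.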